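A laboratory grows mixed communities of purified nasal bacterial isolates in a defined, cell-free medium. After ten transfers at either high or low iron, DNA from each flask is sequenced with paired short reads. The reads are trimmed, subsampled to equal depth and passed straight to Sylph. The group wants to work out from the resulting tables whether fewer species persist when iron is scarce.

A species is counted when enough of its reads reach the profiler. With N reads, a species' share p and a fraction f discarded as host, about Np(1 − f) remain. Host filtering can therefore erase scarce species, or false calls supported by human reads. In host-rich samples, very-sensitive-local, unpaired Bowtie2 can cut richness by about two-thirds.

These flasks contain no host, and the reads underwent no host filtering, so f = 0. With N equal, detection follows abundance. Count the species per flask and compare the iron treatments as usual.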